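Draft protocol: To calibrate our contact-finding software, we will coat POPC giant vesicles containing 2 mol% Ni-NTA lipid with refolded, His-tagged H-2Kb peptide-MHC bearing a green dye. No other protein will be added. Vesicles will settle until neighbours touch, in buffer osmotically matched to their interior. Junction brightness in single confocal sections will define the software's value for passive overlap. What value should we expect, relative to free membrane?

Comments: Osmotic shrinkage is the familiar threat to such images, but your matched buffer deals with that.

I am less comfortable with defining zero binding from a sample in which two mobile layers of one protein meet. Confinement to a membrane concentrates molecules and points them the same way. That probably lets slight affinities add up, so that a junction collects whatever diffuses into it.

Passive overlap would give twice the free-membrane brightness. Your H-2Kb may well give more, and the software would then treat real adhesion as background and miss modest interactions in later samples.

Refolded, dye-labeled class I peptide-MHC can stick these vesicles together and concentrate between them on its own. Many similarly anchored proteins don't, so the lack of a recognised self-interaction tells you little. The excess has to be measured for your batch:

1. Load H-2Kb alone at your working density, for example 2 pmol per 1.6 µg lipid in 200 µl for 30 minutes.
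2. Prepare CD58 alone as the negative control, and mixed CD2 and CD58 vesicles as the positive.
3. Divide background-subtracted junction intensity by the sum of both free-membrane intensities, and confirm that a lipid dye gives about 1.
4. Compare means from at least three preparations. Calibrate overlap on CD58, and record any H-2Kb excess as self-binding.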